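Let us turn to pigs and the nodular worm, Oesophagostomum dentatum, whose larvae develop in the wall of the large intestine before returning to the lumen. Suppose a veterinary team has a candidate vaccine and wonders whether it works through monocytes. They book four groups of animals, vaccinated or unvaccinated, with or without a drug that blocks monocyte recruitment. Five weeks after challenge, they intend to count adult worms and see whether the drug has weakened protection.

That schedule assumes that every group reaches week five. Yet a host short of monocytes may tolerate worm damage badly. Unvaccinated mice lacking CCR2 can die with intestinal bleeding when Heligmosomoides larvae leave the gut wall, even though vaccinated ones survive and clear the infection. The evidence is slim and may not carry over to pigs, so try the challenge in a few treated animals first, including vaccinated ones, alongside drug-only controls.

Set humane endpoints, watch most closely around this parasite's own emergence time, and examine any casualty for haemorrhage. If animals are lost, add a matched sampling point before emergence. That tells you about establishment and recruited cells, including whether the drug worked, though it says nothing about later expulsion.

Above all, choose a comparison you are likely to have at the end. Take vaccinated pigs with and without the drug, and estimate their difference in burden with a confidence interval. Untreated, unvaccinated pigs confirm the challenge. Put survival next to every count, show a vanished group as missing, and test the interaction only if all four groups come through largely whole.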